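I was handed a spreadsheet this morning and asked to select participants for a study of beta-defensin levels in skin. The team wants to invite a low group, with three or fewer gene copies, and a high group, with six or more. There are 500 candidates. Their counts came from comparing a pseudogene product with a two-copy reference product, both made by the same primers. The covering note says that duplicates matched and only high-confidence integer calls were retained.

Every count rests on one primer pair sitting in a pseudogene. That is where I would expect unrecorded variants, and one under a primer could erase a copy from the measurement. Matching duplicates and high confidence scores would look just the same. Some of my threes could be fours who don't belong in the low group, while some fives could be sixes I would never invite.

Above all, I need independent markers before invitations go out. I'll request multiplex ligation-dependent probe amplification across the functional genes or, failing that, about three paralog ratio tests with distinct references and non-overlapping primer sites. I'll cover the range of counts, taking in every proposed invitee and the fives, however clean they look.

Then I'll compare assays person by person, preserving the direction of each difference. If the pseudogene repeatedly comes out one short, I'll investigate without averaging. I'll also watch for doubled ratios, which a silent reference copy could produce.

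For mismatched results, I'll use outer primers, clone and sequence. A variant should turn up in around one of every N target clones for N true copies, so the high group needs more sequencing. I'll want to see variant clones fail, and normal clones succeed, under the original conditions.

Missed copies over total copies gives me q. With randomly distributed variants, the undercounted fraction is 1 − (1 − q)^N. If q were 0.02, that would be about 11% of true sixes, but I have no sound value for these people until I measure it.

I should also retrieve the rejected calls, which may include many high-copy candidates, and check the overall distribution against multi-marker data from a similar population.

Today I'll relabel the column as copies detected by this assay, unconfirmed, leaving the integers untouched. Each three means "3 detected, 4 not excluded." I'll assign the groups when the markers agree.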